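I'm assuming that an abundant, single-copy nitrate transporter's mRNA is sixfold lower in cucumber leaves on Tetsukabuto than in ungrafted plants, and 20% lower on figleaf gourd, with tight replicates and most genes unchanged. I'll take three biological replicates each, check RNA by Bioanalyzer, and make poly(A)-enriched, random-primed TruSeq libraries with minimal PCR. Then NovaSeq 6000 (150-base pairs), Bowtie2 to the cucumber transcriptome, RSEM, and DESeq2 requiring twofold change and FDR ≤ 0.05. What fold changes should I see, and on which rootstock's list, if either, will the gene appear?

A sixfold reduction corresponds to a ratio of 0.167 and a log2 fold change of −2.58. A 20% reduction corresponds to 0.80 and −0.32. The cutoff for a decrease is −1, so changing either outcome would take a rootstock-specific distortion of about threefold for Tetsukabuto or 1.6-fold for figleaf gourd.

Poly(A) selection, random priming and PCR do favour some transcripts over others. However, the same transcript is being compared across identically prepared libraries, so these biases largely cancel. With RNA integrity checked and minimal PCR, the remainder should be far too small to matter.

Mapping and count estimation could mislead if reads were shared among close paralogues or the sequence differed between groups. Here the gene is single-copy, and all the leaves are cucumber regardless of rootstock. Any mobile rootstock RNA should be negligible beside an abundant native transcript. Bowtie2 against a transcriptome is appropriate for RSEM, and the mostly unchanged background supports DESeq2 normalisation.

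The measured changes should therefore be about sixfold down on Tetsukabuto (log2 about −2.6) and 1.25-fold down on figleaf gourd (log2 about −0.32), each relative to ungrafted plants. With high counts and tight replicates, the gene should comfortably make the Tetsukabuto downregulated list. It should be absent from the figleaf gourd list because it fails the twofold requirement, even if its FDR is below 0.05.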